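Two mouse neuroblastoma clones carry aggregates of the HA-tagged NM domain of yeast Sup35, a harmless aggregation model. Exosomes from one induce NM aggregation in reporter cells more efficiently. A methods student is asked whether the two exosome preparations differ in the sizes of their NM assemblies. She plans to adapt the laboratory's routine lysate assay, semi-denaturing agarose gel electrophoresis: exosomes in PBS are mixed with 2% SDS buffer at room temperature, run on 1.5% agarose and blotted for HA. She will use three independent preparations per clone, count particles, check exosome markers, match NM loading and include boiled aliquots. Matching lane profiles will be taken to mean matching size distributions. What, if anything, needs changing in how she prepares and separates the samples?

I first need to know whether the NM will get out of the vesicles. A 2% SDS buffer should dissolve exosome membranes readily at room temperature, and PBS contains too little potassium to precipitate much of the detergent, so I see no need for harsher lysis. Matched NM loading deals with unequal cargo, independent preparations show the variability, and boiled aliquots will show whether the smear collapses to monomer.

Next I need to know what that smear represents. If the clones package assemblies of the same sizes, the lanes should match. But suppose one packages short, separate fibrils and the other packages similar fibrils bundled into large clumps. SDS spares the amyloid core while disrupting most of the weaker contacts between fibrils and with partner proteins, so both samples would be reduced to the same polymers. The lanes would match again. Any SDS-sensitive oligomers would likewise run with the monomer.

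Would her controls separate those cases? Particle counts and markers describe the vesicles, and boiling only dismantles the assemblies further. Replicates would repeat the same loss of information. The distinction could also matter biologically, since the same mass of NM may supply many more independent seeds when dispersed than when clumped. I don't know that the clones differ this way, but her gel could not exclude it.

She therefore needs a separation that preserves those contacts. Changing the agarose percentage cannot recover what the sample buffer has removed, and sedimenting intact exosomes would mostly measure the vesicles.

I would have her open the exosomes with a mild non-ionic detergent, without SDS, heat or sonication, then separate the whole lysate by velocity sedimentation on a sucrose gradient and blot every fraction, including the pellet, for HA. She should confirm that an exosome membrane marker shifts to the top fractions, so that NM trapped in surviving vesicles is not mistaken for large assemblies. The gradient should carry the comparison of assembly sizes, with the planned gel read only as a comparison of SDS-resistant polymers.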